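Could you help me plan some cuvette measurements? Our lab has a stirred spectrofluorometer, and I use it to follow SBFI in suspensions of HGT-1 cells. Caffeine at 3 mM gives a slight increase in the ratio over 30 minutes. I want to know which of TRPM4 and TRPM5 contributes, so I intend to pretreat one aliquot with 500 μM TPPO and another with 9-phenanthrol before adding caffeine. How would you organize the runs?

Organize them around separate TRPM4 and TRPM5 knockdowns, because both pretreatments can mislead you in a cuvette just as in a plate. Your TPPO dose produces a caffeine-sized rise of its own in HGT-1 cells. Expect about twice the signal from the pair, although most of the caffeine response depends on TRPM5. Meanwhile, 9-phenanthrol overlaps SBFI spectrally and resists washing out. Switching to nicotine would depress your baseline.

1. Prepare both knockdowns alongside mock and non-targeting cultures, and check the transcripts by qPCR.
2. Split each suspension into replicate vehicle and caffeine cuvettes, keeping the time since dye loading similar. Use at least four independent preparations.
3. Divide the caffeine ratio by the vehicle ratio at 30 minutes and subtract one to get the response.
4. Calculate 1 − response(knockdown)/response(control). A consistent loss implicates that channel.
5. Confirm that sodium-free buffer abolishes the rise.

Whether less TPPO behaves better is unsettled. Try a dilution series without caffeine, and use the drug as supporting evidence only at a dose that leaves the ratio steady.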